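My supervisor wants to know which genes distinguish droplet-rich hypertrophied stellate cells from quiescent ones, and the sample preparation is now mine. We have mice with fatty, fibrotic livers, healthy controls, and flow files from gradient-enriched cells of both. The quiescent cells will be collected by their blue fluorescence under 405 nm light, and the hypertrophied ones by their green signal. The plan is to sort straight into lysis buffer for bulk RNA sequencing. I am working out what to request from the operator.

Once the cells are lysed, I cannot see what I collected, so the gate has to be checked first. Asking for the most granular green events would mainly give me opaque cells that have no distinct droplets. Their fluorescence would look convincing, yet my gene list might reflect apparent damage as much as hypertrophy.

I will request a side-scatter ceiling for the green population. The operator should show scatter on a linear axis, from the 561 nm laser if possible, because a log display crowds the medium and high bands together. We will sort some of each into culture medium, and I will score 100–200 cells per band under phase contrast and green fluorescence. The ceiling goes where opaque cells start to dominate, and the medium band goes for sequencing. This boundary has support from only one diet model and instrument, so my own check matters.

Even that band will be only about half intact. I will score an unlysed aliquot from every mouse, record its intact fraction, and interpret the expression data as coming from a mixture.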